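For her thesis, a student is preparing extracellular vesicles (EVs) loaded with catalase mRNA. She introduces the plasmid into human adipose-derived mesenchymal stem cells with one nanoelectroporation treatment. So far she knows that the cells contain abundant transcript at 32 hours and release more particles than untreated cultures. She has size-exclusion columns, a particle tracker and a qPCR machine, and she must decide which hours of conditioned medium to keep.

Question 1. Do her observations justify collecting late?

No, because neither tells her when transcript enters EVs. Cellular and EV mRNA can both be highest at approximately 8 hours, after which the cellular level stays high and the EV level falls sharply. Secretion is greatest at approximately 12 hours and is stimulated even by pulses without DNA. Starting collection late would sacrifice the richest EVs, and extending it would mix them with poorly loaded ones.

Question 2. How should she choose the hours to keep?

She should measure cargo and release separately, starting at poration. She harvests and replenishes the medium in eight successive 4-hour periods, doing the same for untreated and buffer-porated cells. From each harvest she purifies small EVs on her columns and records their total number, N. She digests residual DNA with DNase and determines total transcript copies, M, using a dilution series of synthetic catalase mRNA.

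The ratio M/N describes each period. Summing from time zero gives the yield, ΣM, and the loading of the combined batch, ΣM/ΣN. She should finish collecting once later periods supply lots of EVs with little transcript. The first 16 hours are a sensible initial choice because they should span both maxima. Finishing between 8 and 12 hours is worth testing if she will trade some yield for richer EVs.

Question 3. What must she verify before relying on the result?

Reactions lacking reverse transcriptase will show whether an early signal comes from plasmid. She must also demonstrate full-length mRNA in the batch and added catalase production in recipient cells. Tracking phospho-S6 and LC3-II would test whether the decline coincides with recovery of mTORC1 and waning autophagy, a plausible but unconfirmed explanation.

Support for these timings is limited to one cell type and device, and 4-hour sampling can conceal a brief export delay. Other cells, transcripts or pulse settings need a fresh time course, and stable expression or chemical transfection may behave differently.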